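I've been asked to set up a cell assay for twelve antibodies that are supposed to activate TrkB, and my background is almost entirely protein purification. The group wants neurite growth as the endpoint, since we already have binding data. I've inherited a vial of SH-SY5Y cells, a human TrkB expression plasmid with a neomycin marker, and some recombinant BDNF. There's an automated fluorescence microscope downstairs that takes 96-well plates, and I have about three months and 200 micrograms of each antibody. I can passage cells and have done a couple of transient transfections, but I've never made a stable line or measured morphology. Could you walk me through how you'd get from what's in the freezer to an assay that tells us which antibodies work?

I'd make a stable TrkB pool, establish the assay with BDNF, then test the antibodies. Undifferentiated SH-SY5Y have little TrkB, so parental cells provide your specificity control.

Spend two weeks expanding, mycoplasma testing and freezing cells, sequencing the plasmid to confirm full-length TrkB, and running a G418 kill curve (100 to 1,000 µg/mL). Transfect, wait 48 hours, and select for three to four weeks at the lowest fully lethal dose. Freeze stocks, then blot for TrkB and for phospho-ERK after ten minutes with 50 ng/mL BDNF.

Around week seven, seed 3,000 to 5,000 cells per well on laminin-coated imaging plates. Treat with 0.1 to 100 ng/mL BDNF in 1% serum for three days. Fix in 4% paraformaldehyde, stain for βIII-tubulin and nuclei, and ask the microscope's manager to help automate neurite length per cell.

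Once BDNF reliably gives about twice the background, test the antibodies in eight threefold dilutions from 10 µg/mL, in triplicate on three days. At 100 µL per well, that takes under 25 µg each. Include vehicle, isotype and BDNF controls, and compare EC50 and maximum response. Check the antibodies by SEC, since aggregates can exaggerate agonism.

If the pool sprouts untreated, pick lower-expressing clones. Should that not help, see whether a BDNF-neutralising antibody lowers the baseline, in case the cells are supplying their own ligand. If selection fails, five days of 10 µM retinoic acid induces endogenous TrkB in parental cells, a backup worth piloting while you wait.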